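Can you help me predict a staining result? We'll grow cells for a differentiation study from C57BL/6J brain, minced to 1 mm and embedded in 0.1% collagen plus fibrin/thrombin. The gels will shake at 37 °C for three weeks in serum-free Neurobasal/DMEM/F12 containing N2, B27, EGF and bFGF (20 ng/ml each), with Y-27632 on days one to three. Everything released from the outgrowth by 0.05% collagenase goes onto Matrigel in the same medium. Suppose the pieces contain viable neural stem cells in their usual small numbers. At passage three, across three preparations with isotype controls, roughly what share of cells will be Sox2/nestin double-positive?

If I imagine this ending in a wrong answer despite clean isotype controls, I look first at the harvest. Collagenase releases whatever has migrated into the gel, including meningeal or perivascular fibroblasts and microglia, and an isotype control says nothing about which cells I have collected. Since neural stem cells start out rare, could those other cells dominate?

They would have to keep pace through three weeks of outgrowth and three passages. Serum-free N2/B27 with EGF and bFGF strongly favours neural progenitors, which can double every day or two once established. Microglia have no added CSF1 or IL-34 and should expand poorly. Fibroblasts and pericytes can respond to bFGF and attach to Matrigel, so some may persist, but they generally grow slowly without serum. Ten doublings of advantage would give progenitors roughly a thousandfold enrichment, enough to overcome a small starting share. The contaminants are also unlikely to be miscounted, because although some express nestin, they should lack nuclear Sox2. I would expect them to lower the percentage slightly.

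The other thing my controls cannot see is whether double-positive means stem cell. Reactive astrocytes and some glial progenitors can express both markers after injury and growth factor exposure, and they could plausibly contribute here. That limits what I can claim about origin and multipotency, which the differentiation study will help address, but it does not reduce the staining percentage.

I therefore expect a large majority of cells to be Sox2/nestin double-positive at passage three, roughly 90%, with individual preparations plausibly between 80% and 95% or a little higher. The remainder should mostly be differentiating neural cells and a few stromal cells.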